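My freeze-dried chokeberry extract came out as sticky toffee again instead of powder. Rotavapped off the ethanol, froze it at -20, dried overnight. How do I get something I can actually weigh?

The toffee is most likely sugars and sorbitol, which chokeberry has in abundance. They keep the concentrate syrupy at -20 °C, so it collapses during drying. Leftover ethanol and a short run make that worse.

I'd remove them on Amberlite XAD-7HP, or C18 for small batches. Redissolve the toffee in water with 0.1% formic acid, load it onto conditioned resin, wash with three to five bed volumes of the same, and elute the colour with acidified ethanol. Rotavap below 40 °C, add water and evaporate again to clear the ethanol.

Dilute to about 5% solids, freeze a layer under 1 cm deep at -80 °C or on dry ice, and dry for 48 to 72 hours at around 0.1 mbar or lower. Try a little untreated extract alongside: if that dries too, your drying conditions were the problem. Cap immediately, store over desiccant and let cold vials warm before opening, because the powder takes up water quickly.

If you need the whole extract, add one to two parts low-DE maltodextrin per part solids, correct for its mass and run a carrier blank. Avoid that for amylase or glucose assays. Alternatively, dissolve the batch to a known volume, dry an aliquot to constant weight and dose by pipette.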